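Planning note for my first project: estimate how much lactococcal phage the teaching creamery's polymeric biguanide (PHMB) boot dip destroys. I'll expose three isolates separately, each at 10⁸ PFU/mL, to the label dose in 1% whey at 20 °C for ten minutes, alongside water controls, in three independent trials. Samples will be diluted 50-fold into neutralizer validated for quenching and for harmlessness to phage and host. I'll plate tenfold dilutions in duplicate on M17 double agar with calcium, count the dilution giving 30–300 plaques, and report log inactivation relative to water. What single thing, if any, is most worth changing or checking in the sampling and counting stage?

Your counting range is adequate. A 50-fold dilution takes 10⁸ PFU/mL to 2 × 10⁶, so if you plate 0.1 mL, starting with the undiluted neutralized sample, 30 plaques corresponds to about 3.8 logs of inactivation. Greater losses can be reported as rough estimates or bounds. Continued killing after sampling and damage to the lawn are covered by your neutralizer validation, while calcium supports infection and the water controls account for ordinary handling losses.

Those controls cannot account for phage that goes missing only when PHMB is present. PHMB is a polycation, and phage particles and the main whey proteins are generally negatively charged near neutral pH. It can therefore gather them into flocs that settle or stick to the tube during the ten minutes. Infectious phage left behind by your pipette would be scored as destroyed, and a clump that reaches the plate would give one plaque however many survivors it held. Recovering only a tenth of the survivors would add a full log to the apparent kill, and all three trials could agree on it.

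Your neutralizer may disperse transferred clumps, but showing that it quenches and is harmless does not establish that, and it cannot release anything left in the exposure tube. I can't tell how much flocculation your dose will cause, but a small comparison would show whether it affects recovery.

The thing most worth checking is therefore whether incomplete recovery exaggerates the kill. For each isolate, run an extra small-volume exposure and water control, add 49 volumes of neutralizer directly to those tubes, and mix thoroughly before plating. If the log reduction matches your usual sampling, keep your plan, reporting the result as loss of recoverable PFU since tight clumps could persist. If it is consistently smaller, use whole-tube neutralization throughout.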